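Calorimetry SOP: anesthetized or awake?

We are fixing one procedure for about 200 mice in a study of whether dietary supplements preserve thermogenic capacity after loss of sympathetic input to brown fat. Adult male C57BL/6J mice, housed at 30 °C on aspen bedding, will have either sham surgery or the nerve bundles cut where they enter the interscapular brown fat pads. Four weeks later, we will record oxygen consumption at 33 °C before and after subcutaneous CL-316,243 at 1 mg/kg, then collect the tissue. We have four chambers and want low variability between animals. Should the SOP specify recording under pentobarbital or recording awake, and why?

Your groups are meant to differ in what four weeks without innervation has done to the tissue. On the recording day, though, they also differ in whether the brain can still drive that tissue. In awake mice, handling and injection can activate interscapular fat in the shams but not through cut nerves, mixing an acute difference into your baseline and early response. Movement adds further noise, and waiting for 200 mice to settle is expensive with four chambers.

Anesthesia would be a poor trade if it suppressed the response in every group, since your shams could not expose that. This is a real concern with volatile agents, which inhibit brown adipocyte thermogenesis. Pentobarbital largely spares the cells' response, and CL-316,243 acts directly on their beta-3 receptors, so reduced central drive does not remove the stimulus. Anesthetized mice regulate temperature poorly, but your 33 °C chamber limits cooling. Respiratory depression and the limited duration of anesthesia matter more, because either could clip the peak.

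The earlier history looks well matched. Both groups undergo surgery, and housing at 30 °C minimizes compensatory recruitment of other depots. Softwood bedding can accelerate barbiturate clearance, but aspen is a hardwood and needs no change. Other fat depots will contribute to oxygen consumption whether the mice are awake or asleep, so that does not decide the matter. Because you collect tissue immediately, recovery from anesthesia is not a cost either.

Specify pentobarbital at 33 °C, with capacity scored as the rise from stable baseline to the post-injection plateau. I am reasonably confident this will give lower variability, because it removes movement and handling stress while preserving direct stimulation of the fat. Standardize the weight-based dose and injection timing so that anesthesia lasts through the plateau with regular breathing.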